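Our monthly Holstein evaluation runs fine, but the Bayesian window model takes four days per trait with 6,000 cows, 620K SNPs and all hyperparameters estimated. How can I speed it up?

I'd prune the SNPs first, because runtime scales roughly with marker count and Holsteins gain little accuracy beyond 50K. Using the 50K set plus known QTL variants, such as DGAT1, could bring four days down to about eight hours.

- Estimate hyperparameters once on the reduced panel with one common SNP effect variance, fix them for monthly runs, and refresh them yearly.
- Start from last month's effects to shorten burn-in, then try 10,000 to 20,000 iterations.
- Run traits in parallel.
- If you need all 620K, use a sampler that skips SNP updates in inactive windows. Fix the active window proportion at its 50K estimate and recalculate the variance prior. Estimated at 620K, it can approach one, probably by fitting noise, leaving nothing to skip.

If you only need breeding values, GBLUP takes minutes, and SNP weights from an occasional Bayesian run help with traits like fat percentage. Before switching, rerun last month's data and compare validation accuracy and top rankings.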